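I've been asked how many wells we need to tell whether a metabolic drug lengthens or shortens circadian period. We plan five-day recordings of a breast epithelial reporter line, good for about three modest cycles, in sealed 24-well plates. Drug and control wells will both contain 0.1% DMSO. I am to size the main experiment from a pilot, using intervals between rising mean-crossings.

Everyone will ask about the solvent, but it is matched between groups. What bothers me is that the power calculation counts only scatter within one readout. Replication shrinks that scatter while preserving any error that comes with choosing the readout. I remember that in NMR binding measurements, following a different proton on the same molecule can reverse an affinity ranking, for reasons unknown.

The rising crossing is my proton. With so few weak cycles, different estimators can yield significant effects of opposite sign, probably because the waveform alters as the recording proceeds. My calculation would promise too much certainty, and extra wells might only make an arbitrary direction more convincing.

So I'll analyse the pilot five ways before naming a number: damped cosine, peaks, troughs, rising crossings and falling crossings, all over hours 24 to 96. I won't average them, since that would bury a contradiction. If they point the same way, I'll budget for the smaller effects in the range. If corrected tests conflict, I'll report the effect as unresolved and put the next plates into a second clock reporter.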